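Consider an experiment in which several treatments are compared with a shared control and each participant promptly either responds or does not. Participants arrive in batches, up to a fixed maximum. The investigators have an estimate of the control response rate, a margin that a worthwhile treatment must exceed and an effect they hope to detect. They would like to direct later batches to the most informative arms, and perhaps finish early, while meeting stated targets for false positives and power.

Set the size of the first stage by simulation before tuning any stopping threshold. Dropping arms by expected loss can raise familywise type I error above target even when the total size and final decision rule stay the same. The likely reason, which has not been tested directly, is that an arm may be dropped for looking convincingly good. It remains selectable, and its lucky estimate is never corrected. Binding futility rules, which disqualify dropped arms, need not behave this way.

To build the rule, assign each arm a Beta(1 + responses, 1 + failures) posterior. Each possible decision names the set of treatments that beat control by the margin. Let P be the highest posterior probability that any one decision is correct. For every permitted set of continuing arms, average the updated P over the next batch's beta-binomial outcomes and subtract the current P. Continue with the set offering the largest gain.

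Then calibrate in order.

1. Simulate one stage at the maximum size. Require adequate power and spare type I error, or revise the size or margin.
2. Introduce dropping with the total fixed. Under the null, add one batch at a time to the first stage until familywise error meets its target. This is the essential step, and it may take several batches.
3. Check power under the alternative. Save each stage's gain and best decision under both scenarios.
4. If early stopping is wanted, replay the saved trials over a grid of C/Q, the cost of a stage divided by the loss from a wrong decision. Stop each when its gain is at most C/Q, and keep the largest value satisfying both targets.
5. Validate on independent simulations. With 5,000 runs, an error rate near 5% has a standard error of about 0.3 percentage points.

Recalibrate for each new configuration. Also simulate keeping every arm, which can need fewer participants when none is far worse than the rest.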